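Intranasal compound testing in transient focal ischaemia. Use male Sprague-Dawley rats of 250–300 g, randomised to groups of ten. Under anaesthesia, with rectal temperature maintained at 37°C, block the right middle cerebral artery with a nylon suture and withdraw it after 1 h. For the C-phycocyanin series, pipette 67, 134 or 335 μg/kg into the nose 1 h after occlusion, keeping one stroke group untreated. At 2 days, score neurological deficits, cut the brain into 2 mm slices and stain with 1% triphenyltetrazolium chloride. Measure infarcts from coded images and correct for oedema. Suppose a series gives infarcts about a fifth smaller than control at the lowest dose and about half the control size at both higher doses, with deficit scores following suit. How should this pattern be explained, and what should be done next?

The pattern suggests dose-dependent protection that levels off at around 134 μg/kg. Because controls are untreated, nasal fluid or handling could conceivably contribute. However, all three treated groups share that procedure, so it could explain at most roughly the lowest dose's benefit, and not the further fall to half of control. Randomisation, temperature control, coded images and oedema correction support the result, as do the deficit scores. Dose-related protection at two days therefore stands, although ten rats per group define the plateau only loosely. Next, confirm 134 μg/kg against intranasal vehicle, delay dosing to find the treatment window, and follow function for several weeks to see whether the benefit lasts.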